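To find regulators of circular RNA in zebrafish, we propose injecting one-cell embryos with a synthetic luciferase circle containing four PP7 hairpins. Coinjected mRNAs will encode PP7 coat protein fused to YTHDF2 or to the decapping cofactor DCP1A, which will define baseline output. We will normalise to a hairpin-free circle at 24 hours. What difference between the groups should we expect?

Reviewer's comment. The baseline protein is presumed inert because its pathway has nothing to act on. Forced binding can make such a protein a potent repressor anyway, probably by gathering other factors onto the RNA.

The circle has no cap, but DCP1A may still silence it. If so, the YTHDF2 embryos could be the brighter group, and a modest repressor would be reported as an activator. I cannot promise this in fish, because the evidence comes from mammalian cells and MS2 tethering.

In that setting, DCP1A and the deadenylase CNOT7 can each reduce synthetic-circle output by more than 90%. YTHDF2, despite its established role in circle decay, achieves about 40% on plasmid-derived circles. Enzymology would not predict this, as inactive CNOT7 remains repressive and DCP2, which actually removes caps, is ineffective on plasmid reporters.

I recommend defining baseline with Flag-tagged coat protein, moving DCP1A into the candidate list, and adding CNOT7. Test each on targets with and without hairpins, then rank them by the hairpin-dependent repression measured in the embryos.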